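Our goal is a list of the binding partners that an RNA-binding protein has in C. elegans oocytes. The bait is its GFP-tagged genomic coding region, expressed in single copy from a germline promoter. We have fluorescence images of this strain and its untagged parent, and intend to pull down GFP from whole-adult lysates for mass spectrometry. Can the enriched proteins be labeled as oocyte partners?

A pull-down collects bait from every tissue that contains it. For a given partner, recovery is roughly:

R = R(oocyte) + R(intestine) + R(other) + background.

An untagged pull-down estimates only the last term. Calling the rest oocyte binding assumes that bait is absent elsewhere. The promoter cannot guarantee this, because the native introns may carry enhancers. GATA-factor sites could add intestinal expression, though that mechanism and its frequency are not established.

Your images can test the assumption. Gut brightness is the sum of granule autofluorescence and bait fluorescence, so estimate the bait by subtracting the mean gut intensity of age-matched, identically imaged parents. Include long exposures, and compare the difference with parental variation. Treat it as probably real if it is GFP-specific and repeats in an independent insertion.

If so, intestinal partners can be enriched just as convincingly as oocyte partners. Even dim signal matters, because the intestine is large. Rebuild the bait from cDNA with synthetic introns, verify its distribution, and use that strain before assigning partners to the germline.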